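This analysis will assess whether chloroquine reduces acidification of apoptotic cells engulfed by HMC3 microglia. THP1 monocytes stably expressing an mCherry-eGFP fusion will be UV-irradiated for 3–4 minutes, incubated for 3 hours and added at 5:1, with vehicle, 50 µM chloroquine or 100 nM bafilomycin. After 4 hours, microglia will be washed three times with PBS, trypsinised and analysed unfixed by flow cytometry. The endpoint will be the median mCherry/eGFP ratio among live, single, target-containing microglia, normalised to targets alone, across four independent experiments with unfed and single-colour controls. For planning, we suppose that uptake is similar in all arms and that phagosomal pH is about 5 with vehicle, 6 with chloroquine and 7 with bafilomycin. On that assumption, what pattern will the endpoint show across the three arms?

The ratio depends on how differently the two fluorophores respond to acid. With a pKa near 6, eGFP retains roughly 10% of its fluorescence at pH 5, 50% at pH 6 and 90% at pH 7. Acid could also dim mCherry, but its pKa is around 4.5 or lower, so it retains roughly three quarters or more at pH 5. Hiding acidification would require it to dim almost as much as eGFP. The actual loss only trims the response, and targets remain detectable by gating on mCherry.

Surface-bound or newly engulfed targets will remain green and pull the ratio towards one. They would have to dominate the signal to erase the differences, which is unlikely after four hours of uptake, three washes and trypsinisation. Similar uptake across arms also makes a reordering unlikely.

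Because the cells are unfixed, their pH gradients persist, but chloroquine can wash out and allow reacidification. Keeping the drugs in the harvest buffers and reading promptly from ice preserves the assumed pH values.

The expected pattern is therefore highest with vehicle, intermediate with chloroquine and lowest with bafilomycin. Rough ideal ratios, relative to targets alone near neutral pH, are 8, 2 and just above 1, respectively. Mixed phagosome ages and autofluorescence will probably compress these values, especially for vehicle, while preserving the order. A lower ratio with chloroquine than with vehicle will indicate reduced acidification.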